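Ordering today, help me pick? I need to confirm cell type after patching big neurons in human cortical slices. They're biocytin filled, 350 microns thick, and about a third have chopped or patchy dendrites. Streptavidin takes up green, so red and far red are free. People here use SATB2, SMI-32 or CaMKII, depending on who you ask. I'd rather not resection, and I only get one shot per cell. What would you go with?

I'd order SATB2 and put it in far red with an Alexa Fluor 647 secondary, where human lipofuscin is less troublesome. It marks most cortical excitatory neurons, and a nuclear signal is easy to assign to your filled cell however damaged the dendrites are. Choose a rabbit monoclonal validated in fixed human tissue.

Fix overnight in 4% PFA, then block in 5% serum with 0.5% Triton. Start around 1:200 for three to five days at 4°C, followed by two days in secondary, with long washes. Mount with spacers in an index-matching medium, patched side toward the coverslip. Patched somata are usually shallow enough that you won't need to resection.

Mouse anti-neurogranin in red is a useful pyramidal backup, especially if the nucleus comes away with the pipette. Use GAD67 there instead if positively identifying interneurons matters more. SMI-32 misses some pyramidal cells and labels some large multipolar cells that are probably interneurons, so it can't settle the identity of a big cell with chopped dendrites. I'd skip CaMKII, since neuropil staining makes thick slices hard to read.

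Try the protocol on spare slices with practice fills first, and withdraw the pipette slowly. Long recordings can weaken staining, so treat a negative cell as unresolved, and check that its neighbors at the same depth stained. Even on a chopped cell, one well-filled, densely spiny dendrite strongly supports a pyramidal identity.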